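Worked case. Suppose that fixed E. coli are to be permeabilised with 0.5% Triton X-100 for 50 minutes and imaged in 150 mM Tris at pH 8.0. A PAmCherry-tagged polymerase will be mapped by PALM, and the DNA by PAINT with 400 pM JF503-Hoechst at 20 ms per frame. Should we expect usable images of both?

Poor probe entry is the obvious concern, but the Triton treatment is sufficient. The plan also resembles those in which a simple medium is accepted just because the label works in it. That can waste signal, since solution composition affects brightness: JF503-Hoechst reaches about 12 nm precision in Tris with cysteamine (MEA), against 18 nm in PBS, with similar binding times.

The simple medium is a missed opportunity, however, only if every label in the sample tolerates the alternative. This sample contains PAmCherry, which reducing buffers can impair, so a sharper DNA image could come at the expense of the protein map. JF503-Hoechst blinks by binding and still works without thiol. Expect usable images in both channels, and proceed in thiol-free 150 mM Tris at pH 8.0 as planned.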